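Can treating every sample identically still produce an unfair comparison? It can with DiI, a dye used to trace cell membranes. Cells overproducing a membrane protein may sprout fine tubules that the dye barely enters, possibly because it distributes unevenly among membranes. Those cells lose the most from their protrusion counts, despite identical staining.

A uniform procedure gives no protection when the probe sees some forms better than others.

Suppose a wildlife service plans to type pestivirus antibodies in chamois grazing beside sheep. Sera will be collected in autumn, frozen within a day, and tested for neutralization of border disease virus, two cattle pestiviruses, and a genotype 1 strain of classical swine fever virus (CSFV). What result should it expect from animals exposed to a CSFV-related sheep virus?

Once again, a single probe must register a form other than the one it was chosen for. The CSFV strain is the dye, and antibodies against the sheep virus are the faint tubules. Because typing picks a winner, however, a low reading can change the diagnosis altogether. The service might well get "border disease", or no clear answer.

For chamois that remains a suspicion. In sheep, limited evidence shows that one strain cannot stand in for CSFV: antibodies to the related ovine virus neutralize genotype 2 strongly, while genotype 1 usually trails border disease virus. The service should therefore add two genotype 2 strains, such as Diepholz and Catalonia01, to its opening panel, with the ovine virus if available. If chamois respond like sheep, parallel endpoint titrations should show genotype 2 far above genotype 1. It should use the highest of these titers, never their average, and take any fourfold lead over the other species to the veterinary authority.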